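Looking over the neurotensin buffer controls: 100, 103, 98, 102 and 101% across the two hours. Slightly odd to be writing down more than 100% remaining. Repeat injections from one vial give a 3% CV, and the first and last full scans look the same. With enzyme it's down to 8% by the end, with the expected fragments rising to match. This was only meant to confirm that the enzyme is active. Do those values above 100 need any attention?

No, those values are ordinary measurement scatter. My five controls average about 101% with a CV of about 2%, within the 3% I get just by reinjecting one vial. The time-zero reading has its own error too, so dividing by it should put a stable peptide above 100% about half the time. There is no trend, and the matching full scans agree with that.

The enzyme is clearly active, since neurotensin falls to 8%, the expected fragments rise to match and the buffer control stays flat. I'll record the values as measured, without capping them at 100, label them as percent of time-zero signal and note the 3% injection CV alongside. Nothing needs repeating, so I can move on to the real experiment.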